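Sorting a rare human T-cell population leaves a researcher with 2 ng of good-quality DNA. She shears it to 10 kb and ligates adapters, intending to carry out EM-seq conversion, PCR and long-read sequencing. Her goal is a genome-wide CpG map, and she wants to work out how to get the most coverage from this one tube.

Most people would denature in the standard 20% formamide at 85 °C and add PCR cycles if yield disappointed. Yet cycles only copy surviving templates.

Suppose N strands of length L suffer random breaks at a frequency r per base. About N × exp(−rL) retain both adapters. Damage sparing nearly every 300-base strand can thus eliminate many 10 kb strands. With N and L fixed, she must lower r, and heat is its likely avoidable source.

The strands must still separate. Raising formamide from 20% to 67% lowers their melting temperature by roughly 0.6 × 47, or 28 °C, easily allowing a 5 °C cooler incubation.

Hence she should recover the protected DNA in 6.6 µL, supply 13.4 µL formamide, give it 10 minutes at 80 °C, and snap-chill. APOBEC remains active when this goes unpurified into a 100 µL deamination. Cleanup, uracil-tolerant long-range PCR and size selection complete the library.

The breakage explanation is plausible but unproven. She can test the benefit on divided practice DNA, matching cycles and depth, and checking duplicates, coverage and spike-in conversion.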